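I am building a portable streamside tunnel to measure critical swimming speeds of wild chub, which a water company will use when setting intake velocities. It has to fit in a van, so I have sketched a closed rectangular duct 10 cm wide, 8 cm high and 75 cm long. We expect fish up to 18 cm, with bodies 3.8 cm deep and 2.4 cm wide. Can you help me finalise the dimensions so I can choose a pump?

Most builders keep the fish below a tenth of the duct area and correct for blocking afterwards, but this can leave speeds almost a fifth too low. The correction adds only several percent. It does not capture the uneven flow around the body or the way enclosed fish substitute rapid beats for broad strokes, even in a duct twice as wide as their tail sweep.

Your biggest chub has a frontal area of π × 3.8 × 2.4 / 4 = 7.16 cm², or 9% of the sketch. Intake limits need accurate absolute speeds, so divide that area by 0.02. You need about 360 cm², for example 19 × 19 cm. Keep the 75 cm length, which gives four body lengths, and then select the pump.

Should the van rule that out, dividing by 0.05 gives a minimum of 12 × 12 cm. Treat this as provisional, since the evidence covers only juvenile carp and does not establish 5% as harmless. Test it at base against a full-sized duct, with matched chub, individual flow calibrations and the same increments and endpoint.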